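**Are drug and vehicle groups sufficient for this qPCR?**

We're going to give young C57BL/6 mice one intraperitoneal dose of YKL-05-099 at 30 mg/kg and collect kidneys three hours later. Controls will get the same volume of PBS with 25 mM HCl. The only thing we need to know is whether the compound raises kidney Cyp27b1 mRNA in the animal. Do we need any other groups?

Those two are enough. Extra groups matter when you want to attribute a response to the drug's target, the salt-inducible kinases, because YKL-05-099 also raises parathyroid hormone, which induces this gene. Results on that differ between labs, so a mechanistic claim would require checking the hormone in your own mice.

You are asking only whether the transcript goes up, and an increase counts whichever route produces it. Randomize the mice, normalize to stable reference genes, and report the drug-to-vehicle fold change as the effect of YKL-05-099.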